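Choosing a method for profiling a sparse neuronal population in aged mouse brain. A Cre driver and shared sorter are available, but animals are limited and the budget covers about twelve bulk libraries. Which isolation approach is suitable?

I would use the Cre driver to tag nuclei, then sort them for bulk RNA-seq. Aged neurons survive dissociation poorly, whereas nuclei can be recovered from frozen tissue with less bias and little stress-induced transcription. Sun1-sfGFP is the usual reporter. If your mice are already old, inject a Cre-dependent nuclear reporter AAV and allow three to four weeks. Check labelling in sections first, since a reporter cross also captures developmental Cre activity.

Dissect the region tightly and snap-freeze it. Dounce on ice in buffer containing about 0.1% NP-40 and 0.2 U/µl RNase inhibitor, filter, and remove myelin through iodixanol or sucrose. Sort DAPI-positive, GFP-positive singlets, using an age-matched negative control and an empty channel to recognise lipofuscin autofluorescence. Aim for 1,000 to 5,000 nuclei per mouse, collected directly into lysis buffer, and use a low-input kit such as SMART-Seq. Count intronic reads too, because much nuclear RNA is unspliced.

For two conditions, spend the libraries on six animals each, balancing groups across sorting days. To define the population's identity instead, use six pairs of tagged and untagged NeuN-positive nuclei. Pool animals only if yield demands it, since each pool is one replicate. Before committing the cohort, pilot one spare brain and confirm marker enrichment and glial depletion by qPCR.

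RiboTag is the best alternative if you need cytoplasmic or ribosome-associated transcripts, or if sorter access is unreliable. However, background becomes substantial with sparse populations, and matched inputs would consume libraries. If there are only a few hundred labelled neurons per animal, consider laser capture, accepting some contamination from neighbouring cells.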